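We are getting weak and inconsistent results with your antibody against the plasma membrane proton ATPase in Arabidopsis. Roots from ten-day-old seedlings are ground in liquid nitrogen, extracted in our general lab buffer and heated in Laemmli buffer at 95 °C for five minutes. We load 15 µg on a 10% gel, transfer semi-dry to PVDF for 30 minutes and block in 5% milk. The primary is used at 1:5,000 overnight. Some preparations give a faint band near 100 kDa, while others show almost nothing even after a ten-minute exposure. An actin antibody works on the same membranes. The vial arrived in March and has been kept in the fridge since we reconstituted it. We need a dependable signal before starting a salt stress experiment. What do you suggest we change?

First, stop heating at 95 °C. The proton ATPase has ten transmembrane segments and readily aggregates when boiled, whereas actin is unaffected. Split a fresh extract in reducing Laemmli buffer and compare 37 °C for 30 minutes, 70 °C for ten minutes and your usual treatment. Transfer the stacking gel too, since signal there indicates aggregation.

Extraction is the next suspect, because a buffer with little detergent can leave the protein in the discarded pellet, even after a gentle spin. Resuspend that pellet to the supernatant's volume and blot equal volumes of each. Try thawing the powder directly into 50 mM Tris pH 7.5, 2% SDS, 1 mM EDTA and protease inhibitors, then clear at room temperature and load 20 to 30 µg.

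Thirty minutes semi-dry may also be too short for 100 kDa. Stain the gel afterwards, and if large proteins remain, transfer wet at 100 V for 90 minutes, chilled, with 10% methanol.

If the band is still weak, use the primary at 1:1,000 to 1:2,000 and test 5 to 10 µg of microsomes, pelleted from a cleared, detergent-free extract at 100,000 g for 45 minutes. Run the clearing pellet too, as it can contain plasma membrane. Failure on both would point to the vial, so send us the lot number and blot. Fridge storage alone would not explain differences between preparations, but follow the datasheet for long-term storage.

For the salt experiment, compare abundance in SDS extracts, in case salt changes the share lost when clearing without detergent. Normalise to total protein and run one pooled reference on every gel.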